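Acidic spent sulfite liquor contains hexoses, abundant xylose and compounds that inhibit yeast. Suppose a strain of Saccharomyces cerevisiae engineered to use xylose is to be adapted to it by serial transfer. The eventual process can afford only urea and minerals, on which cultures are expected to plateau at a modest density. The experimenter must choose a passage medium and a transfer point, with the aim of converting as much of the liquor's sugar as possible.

Passaging on urea and minerals can produce tolerant yeast that leaves nearly all the xylose, probably because underfed cultures stop growing before they reach it. Supplying yeast extract afterwards does not repair this.

Instead, evolve several lines in progressively stronger liquor with 10 g/L yeast extract, transferring only at an OD600 of about 20 or above. Some lines raised this way use xylose even on the cheap supplement, after a longer lag. Screen isolates from each in 80% liquor with urea and minerals, and keep the one that removes most xylose from liquor at process pH.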